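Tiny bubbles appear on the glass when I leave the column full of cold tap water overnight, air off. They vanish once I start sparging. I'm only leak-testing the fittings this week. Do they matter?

No, they're harmless. Cold tap water holds more dissolved air than it can keep at room temperature, so as it warms overnight the excess forms bubbles at tiny scratches and specks on the glass. Sparging then sweeps them off. They don't indicate a leak, since a bad fitting below the waterline would let water out.

Carry on with your test by drying the fittings, wrapping them in tissue and checking for damp in the morning. Let the water reach room temperature first, because condensation on a cold fitting can look just like a slow leak.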